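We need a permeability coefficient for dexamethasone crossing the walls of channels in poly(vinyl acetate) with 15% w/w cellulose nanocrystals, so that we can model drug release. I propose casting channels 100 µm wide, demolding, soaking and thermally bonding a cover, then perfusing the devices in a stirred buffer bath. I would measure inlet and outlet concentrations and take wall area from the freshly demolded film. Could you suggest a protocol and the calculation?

Before demolding, press the dried film and its mold between PTFE sheets at 90 °C for one hour. Channels of this width that are merely cast shrink to half their depth or less during soaking and bonding. You would then calculate permeability from a wall area that no longer exists. Pressed channels are shallower initially, but their shape lasts through assembly.

Soak the channel layer and a pressed cover in 20 °C water overnight, and bond them at 50 °C for 15 minutes. Leaks would mimic permeation, so submerge every device and push air through at 100 µL/h from a 3 mL syringe. Discard any that bubble away from the outlets or need 1000 g of force or more. Allow for losing about four in ten.

Keep the bath nearly free of drug and wait for a steady outlet concentration. The apparent permeability is P = (Q/A) ln(Cin/Cout), where Q is flow rate and A is inner wall area measured from bonded sections.

Run this bench assay with pressed 100 µm channels, and use their coefficient to model devices made the same way.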